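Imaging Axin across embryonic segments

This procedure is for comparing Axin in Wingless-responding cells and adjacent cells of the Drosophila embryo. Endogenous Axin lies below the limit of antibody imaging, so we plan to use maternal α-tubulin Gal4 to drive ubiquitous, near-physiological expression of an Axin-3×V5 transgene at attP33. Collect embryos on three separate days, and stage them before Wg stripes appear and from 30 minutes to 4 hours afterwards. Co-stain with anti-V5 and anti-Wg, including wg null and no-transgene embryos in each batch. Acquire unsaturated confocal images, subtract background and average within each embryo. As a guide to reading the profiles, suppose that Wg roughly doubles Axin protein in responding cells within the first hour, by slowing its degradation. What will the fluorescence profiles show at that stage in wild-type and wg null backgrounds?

Wild-type embryos will show segmentally repeated peaks of V5 fluorescence, centred on the Wg stripes and somewhat wider than them, reaching roughly twice the level between stripes after background subtraction. In wg null embryos the profile will be essentially flat, near the wild-type interstripe level, as it is in both genotypes before Wg appears.

The driver supplies Axin-V5 evenly, so local differences reflect how long the protein survives. Where Wg slows degradation, Axin accumulates, including in the nearby cells reached by secreted Wg. Without Wg, all cells degrade it at the basal rate.

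Could the V5 tag create this pattern? It is a short epitope, identical in every cell and in both genotypes, so any effect on basal stability would shift the overall brightness. To make stripes that vanish in the null, the tag would have to confer its own responsiveness to Wg, which is implausible. Stripes that align with Wg and depend on it can therefore be read as Wg-induced accumulation of Axin, with the no-transgene embryos setting the zero for the ratio.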